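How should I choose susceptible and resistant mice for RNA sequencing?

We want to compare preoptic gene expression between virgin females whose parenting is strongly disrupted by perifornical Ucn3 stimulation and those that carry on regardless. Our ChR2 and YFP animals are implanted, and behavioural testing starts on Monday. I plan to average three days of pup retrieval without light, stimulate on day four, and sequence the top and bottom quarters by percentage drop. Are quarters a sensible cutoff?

**Best answer:** A virgin female learns to parent during every pup test, and even one unstimulated first encounter can establish care that Ucn3 activation no longer overrides. After your three baseline days, susceptible mice could look resistant, and you might be sequencing groups sorted by noise.

Keep them away from pups until testing. Give both groups five-minute sessions on consecutive days with the laser ON, OFF, then ON. Check the group-by-session interaction: YFP mice should improve, while ChR2 mice decline mainly on day three.

For ranking, calculate d = OFF − second ON for fraction retrieved and for fraction of time in the nest with pups. Convert each to z = (d − mean YFP d)/s, where s is the pooled within-group standard deviation of d, and average the two. Higher means more suppressed.

This score is unvalidated. Before choosing any cutoff, confirm that it varies more in ChR2 mice than in controls, agrees with latency changes, and is not explained by locomotion, expression or fibre placement. The order effect itself rests on few animals, so pilot both orders if you have spares.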